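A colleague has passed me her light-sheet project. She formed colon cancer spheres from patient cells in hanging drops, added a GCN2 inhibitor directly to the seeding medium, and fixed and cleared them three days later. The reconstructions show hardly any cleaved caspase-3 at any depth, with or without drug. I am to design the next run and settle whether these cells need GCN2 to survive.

Most people would start by cutting amino acids to make the cells need GCN2. But a compact sphere already limits supply to its core, and starvation would leave a likelier problem untouched. Seeding medium commonly contains Y-27632, and hers was never replaced. That survival supplement can erase the apoptosis I am looking for.

If her recipe lists it, I will form spheres for three days, wash them, and transfer them to rich-medium drops containing vehicle, inhibitor, vehicle plus Y-27632, or inhibitor plus Y-27632. The two vehicle groups should remain similarly healthy, large and compact. After 72 hours, I will score caspase staining in core and rim against the corresponding vehicle. Drug-induced death confined to supplement-free drops would indicate masking. I must see that myself, given the slender evidence and mixed findings between labs.

I also need TP53 status and a responsive wild-type control, as cells lacking functional TP53 seem to escape. If nothing dies, I will check that the compound prevents ATF4 induction during starvation. Glutamine withdrawal stays exploratory, because reports conflict over whether inhibition then kills or protects.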